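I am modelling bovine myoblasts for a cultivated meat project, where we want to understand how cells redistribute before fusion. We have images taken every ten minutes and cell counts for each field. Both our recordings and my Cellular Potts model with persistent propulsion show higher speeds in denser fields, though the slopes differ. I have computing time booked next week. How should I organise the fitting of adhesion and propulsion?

The usual approach is to sweep both parameters until the speed curves overlap, but that can reward settings that tear simulated cells apart. Their fragments pass through surrounding cells, so an excellent fit may depend on impossible movement.

Spend your first runs on a paired comparison. Simulate each observed field density with your present settings, both with and without a connectivity constraint. Save the cell label images, watch the crowded cases, and count connected regions per myoblast, respecting any periodic boundaries. Plot speed and the share of broken cells against density. Enforcing connectivity can turn acceleration into slowing, and a gain that disappears with the breakage should be treated as artificial.

There is no established safe parameter range, so repeat this comparison across your intended sweep. Recalibrate isolated cells if the rejected moves make them sluggish.

Only then fit the model, using intact cells. Drop the equilibration period, measure displacement over about 50 Monte Carlo steps to suppress jitter, and require persistence time to match as well as speed. If nothing fits, look to your microscopy for missing behaviour.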